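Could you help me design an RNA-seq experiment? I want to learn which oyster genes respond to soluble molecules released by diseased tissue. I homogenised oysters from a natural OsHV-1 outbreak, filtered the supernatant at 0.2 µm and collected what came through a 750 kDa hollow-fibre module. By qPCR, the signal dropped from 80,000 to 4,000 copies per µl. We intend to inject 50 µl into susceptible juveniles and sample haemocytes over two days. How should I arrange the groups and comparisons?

First establish that the liquid you inject is not infectious, or your expression data may simply describe a herpesvirus infection. Your reduction is log10(80,000/4,000), or 1.3 logs, and each animal would receive 4,000 × 50 = 200,000 genomes. Virion size makes it tempting to call this free DNA, but infectious OsHV-1 can cross 750 kDa fibres. That dose could be about as lethal as your starting extract.

1. Remake the preparation at 500 kDa. To calibrate your equipment, also send about 10 ml through 750, 500 and 300 kDa successively, concentrating tenfold at each stage and reserving some of each permeate.
2. Make the fractions up to their starting volume with virus-free seawater. Repeat the qPCR and work out the genomes per injection for each.
3. Count SYBR Gold-stained particles on 0.02 µm filters under epifluorescence. Counts near the genome numbers argue against loose DNA, although phages also stain.
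4. Inject susceptible juveniles with each fraction, the feed or seawater, and house the groups separately. Follow survival through the full course of disease, well beyond your two-day sampling window.
5. Select the largest cutoff whose permeate shows no infectivity, refiltering or going lower if necessary. Avoid going tighter than you need, since you will probably lose more of the proteins you want to study.
6. Validate the actual batch destined for sequencing. Support for 500 kDa is limited, and it may perform less well on homogenate that has not already been depleted of virus.
7. Set up three groups receiving validated permeate, identically processed permeate from healthy oysters, or seawater. Use replicate tanks, sample all groups at the same times and balance them across library batches. Your main contrast is diseased versus healthy permeate at each time.
8. Check sampled animals for rising viral DNA, and map reads to OsHV-1 as well as the host. Survival does not prove that virus is absent, and viral transcripts would undermine any claim about soluble signals.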